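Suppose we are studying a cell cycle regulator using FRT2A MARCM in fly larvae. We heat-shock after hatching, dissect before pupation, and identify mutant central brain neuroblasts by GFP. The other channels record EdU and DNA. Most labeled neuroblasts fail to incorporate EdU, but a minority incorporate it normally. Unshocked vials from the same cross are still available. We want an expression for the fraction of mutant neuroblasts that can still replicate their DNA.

None of the channels reports genotype independently of GAL4, and these are central brain neuroblasts. Such cells can turn off an intact tub-GAL80 and pass the off state to their daughters. The mechanism is unknown, but the outcome is a green heterozygous lineage. The raw EdU frequency therefore mixes two populations, which we can separate as follows.

1. Let m be the mean number of labeled neuroblast clones per lobe after induction. It is the sum of induced recombinants and background clones.

2. Measure the background, b, in unshocked siblings of the same age, reared on the same food at the same temperature. Include lobes without clones in both means. A borrowed value will not do, because insertions vary greatly.

3. If induction leaves background unchanged, the false share is f ≈ b/m. Leaky FLP can put real recombinants into b, so ideally check heat-shocked larvae lacking FLP as well.

4. Let x be the EdU-positive frequency of true mutants, and c that of wild-type control clones. If heterozygotes behave normally, the observed frequency is y = (1 − f)x + fc.

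5. Rearrange to obtain **x ≈ (y − fc)/(1 − f)**. Notice that y = fc when x is zero. Thus, if a fifth of clones were false, a complete replication block would still leave a fifth of the control frequency.

6. Resample whole brains within each group, recomputing f and x each time to obtain an interval. Present this beside y as a sensitivity analysis.

The algebra cannot identify which individual clones are mutant. To establish that any mutant replicates, repeat the experiment with a stain for the regulator, or with a GAL4-independent marker distal to the FRT on the GAL80 arm. Score its loss with EdU hidden, analyze the verified clones, and report the number that failed. Never discard a clone simply because it took up EdU.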